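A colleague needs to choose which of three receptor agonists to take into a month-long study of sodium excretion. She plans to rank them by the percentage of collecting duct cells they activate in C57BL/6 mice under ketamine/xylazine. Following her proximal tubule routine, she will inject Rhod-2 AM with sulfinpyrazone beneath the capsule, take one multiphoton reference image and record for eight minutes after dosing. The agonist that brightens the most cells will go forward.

The loading route has been borrowed from a different tubule segment. It suits proximal tubules but leaves collecting ducts almost without dye, sulfinpyrazone notwithstanding, so she could discard a good agonist simply because its effect was invisible. She should use micropuncture, infusing 10 µM Rhod-2 AM into a surface tubule or neighbouring interstitium at 5–10 nl/min for 15–20 minutes, and confirm labelling in the duct cells themselves.

Even then, percentages would make a poor ranking. Loading is uneven, so silent cells may merely be short of dye. Meanwhile, some well-loaded cells spike about threefold without treatment, and a single reference image would let those spikes count in an agonist's favour.

She needs eight minutes of recording before each eight-minute response, plus vehicle controls. For bright cells, she should extract peak size and frequency from background-subtracted F/F₀, taking F₀ between peaks, and summarise by mouse. Local ATP at the end will test whether quiet cells can report a signal.

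The month-long study should go to the agonist whose increase over baseline most clearly exceeds that of vehicle.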